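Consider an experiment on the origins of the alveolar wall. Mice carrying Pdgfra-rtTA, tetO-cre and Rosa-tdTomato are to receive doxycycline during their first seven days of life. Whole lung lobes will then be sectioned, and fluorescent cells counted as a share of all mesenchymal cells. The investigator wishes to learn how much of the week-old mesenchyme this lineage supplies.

Such an estimate depends on thorough labeling. Although medicating the dam's food is convenient, experience at the bench shows that it marks far fewer cells than when the young are injected as well, so the lineage's share can be underestimated. The standard schedule therefore has two components. Each pup receives one intraperitoneal injection of doxycycline, 100 mg/kg body weight, on its day of birth. The dam receives chow containing 625 mg/kg of food from that day to tissue harvest. Use both whenever broad labeling of this population is to begin at birth.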